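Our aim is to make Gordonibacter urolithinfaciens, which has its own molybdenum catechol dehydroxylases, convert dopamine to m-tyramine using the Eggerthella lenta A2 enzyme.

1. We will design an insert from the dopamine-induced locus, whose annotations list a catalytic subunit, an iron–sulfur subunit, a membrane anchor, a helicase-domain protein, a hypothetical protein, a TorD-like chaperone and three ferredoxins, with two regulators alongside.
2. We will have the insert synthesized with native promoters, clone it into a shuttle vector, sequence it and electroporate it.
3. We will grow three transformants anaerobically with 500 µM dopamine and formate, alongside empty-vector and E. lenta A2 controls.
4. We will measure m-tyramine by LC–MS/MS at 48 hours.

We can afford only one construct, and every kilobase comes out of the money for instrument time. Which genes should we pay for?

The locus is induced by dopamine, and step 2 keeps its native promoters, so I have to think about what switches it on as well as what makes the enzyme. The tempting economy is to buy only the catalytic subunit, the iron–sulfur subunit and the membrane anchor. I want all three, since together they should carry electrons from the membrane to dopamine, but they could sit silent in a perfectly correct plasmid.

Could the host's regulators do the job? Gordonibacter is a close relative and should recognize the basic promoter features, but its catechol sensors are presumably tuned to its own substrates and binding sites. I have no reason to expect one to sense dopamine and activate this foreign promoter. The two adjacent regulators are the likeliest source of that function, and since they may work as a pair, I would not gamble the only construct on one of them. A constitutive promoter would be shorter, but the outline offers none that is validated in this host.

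Do I have any better grounds for borrowing the other six functions from the host? It must make the molybdenum cofactor, but its maturation and electron transfer proteins may fit only its own enzymes. Eggerthella keeps a chaperone and three ferredoxins in this dopamine-induced locus, which suggests that the enzyme has dedicated partners. The helicase-domain and hypothetical proteins have the same evidence in their favor. I cannot name their jobs, but that gives me no reason to think the enzyme can be made without them.

Some of these genes may be dispensable, and the annotations cannot tell me which. Keeping them costs several kilobases, whereas one wrong omission could leave all three transformants looking like the empty vector, with no clue to the cause and no second construct.

I would pay for all eleven genes, including the helicase-domain protein, the hypothetical protein, the chaperone, all three ferredoxins and both regulators, in their native order with the intergenic regions intact.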